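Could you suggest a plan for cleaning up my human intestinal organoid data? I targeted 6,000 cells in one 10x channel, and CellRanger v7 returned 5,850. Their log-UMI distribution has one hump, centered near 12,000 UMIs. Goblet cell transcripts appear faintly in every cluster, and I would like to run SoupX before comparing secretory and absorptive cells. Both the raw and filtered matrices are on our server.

Use the filtered matrix as it stands. I would rerun with `--force-cells` and trim by UMI count if the calls greatly exceeded your target and included a separate low peak, because near-empty droplets counted as cells can inflate SoupX's estimate. Your calls match the loading and form one hump, so that concern does not apply.

Cluster the 5,850 cells, then pass their counts and labels to SoupX alongside the entire raw matrix. Run `autoEstCont`, compare the result with the usual whole-cell range of 0–10%, and finish with `adjustCounts` if it is reasonable.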